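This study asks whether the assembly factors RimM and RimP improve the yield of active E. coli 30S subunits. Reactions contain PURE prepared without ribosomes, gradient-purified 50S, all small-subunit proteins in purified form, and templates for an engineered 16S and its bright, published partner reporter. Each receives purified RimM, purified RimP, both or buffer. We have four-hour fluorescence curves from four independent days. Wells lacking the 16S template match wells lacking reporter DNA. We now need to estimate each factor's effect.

The natural first analysis is to subtract the blank and compare reporter production with the buffer control, and we will do exactly that.

That comparison can mislead when native 30S subunits are included, for example to synthesize a ribosomal protein. They may translate a supposedly orthogonal Shine–Dalgarno (SD) reporter at up to about a tenth of the normal level. Experience differs among labs, so anyone using such a mixture should test the reporter against their own native ribosomes. If it leaks, complementing both the standard strong SD and the anti-SD is one remedy. Our mixture was made without ribosomes and received only large subunits, and the no-16S wells show no sign of active 30S carryover. We will therefore keep the bright pair and proceed as follows.

1. We will plot every raw curve and exclude wells only for documented technical faults, such as bubbles or evaporation.

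2. At each time point, we will subtract the mean of the same day's no-16S wells.

3. We will take corrected fluorescence at four hours as the primary outcome, after confirming that it lies within the reader's linear range. Technical replicates will be averaged, making the day the unit of replication.

4. We will fit log fluorescence with terms for day, RimM, RimP and the interaction between the factors. The day term absorbs differences between master mixes, and the interaction tests whether the combined effect departs from the product of the separate effects.

5. We will inspect the residuals and report fold changes over buffer with 95% confidence intervals, showing each day's values.

6. We will summarize lag time and maximum slope as secondary outcomes, to distinguish an earlier start from faster production.

An increase will be reported as greater translation by newly assembled subunits. Fluorescence alone cannot separate more subunits from more active subunits, so our conclusions will concern total activity.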